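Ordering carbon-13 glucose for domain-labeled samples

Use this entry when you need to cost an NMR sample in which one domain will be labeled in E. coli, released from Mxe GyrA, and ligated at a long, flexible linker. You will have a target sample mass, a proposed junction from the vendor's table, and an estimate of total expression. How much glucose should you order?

1. Pilot several junctions unlabeled, checking gels at harvest. Total expression can overstate supply because Lys, Arg and Gln junctions often lose about half inside cells.
2. Compare Gly with the native residue, since it yields well despite its reputation. Measure both yourself: these patterns come from one protein, may reflect site, and differ between labs.
3. Ligate and assay each candidate, because only functional product counts.
4. Choose the highest functional yield per liter. Divide the target mass by that yield, multiply by glucose per liter, and order that amount.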